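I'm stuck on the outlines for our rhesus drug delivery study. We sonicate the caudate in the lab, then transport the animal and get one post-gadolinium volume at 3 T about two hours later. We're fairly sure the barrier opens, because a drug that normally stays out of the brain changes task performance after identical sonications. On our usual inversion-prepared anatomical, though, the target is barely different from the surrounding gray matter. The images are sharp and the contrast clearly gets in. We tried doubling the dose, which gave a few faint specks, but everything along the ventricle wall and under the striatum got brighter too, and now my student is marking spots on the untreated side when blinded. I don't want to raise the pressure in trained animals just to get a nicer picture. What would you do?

I'd change the sequence first, to T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE on Siemens). Inversion-prepared anatomicals are tuned for gray-white contrast and can show weak leakage poorly, while extra gadolinium brightens vessels and choroid plexus, probably explaining your student's spots. SPACE darkens flowing blood while leaked gadolinium stays bright.

Start from the vendor's T1 preset with TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels. Choroid plexus and slow veins can still enhance, so inspect spots in three planes. The benefit may not hold on every setup, so pilot it alongside your usual scan at 0.1 mmol/kg, alternating the order between sessions. Check that large vessels are dark and the untreated side lacks similar spots.

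If both are flat, the next suspect is timing. Scanning immediately after injection favors vessels, so wait 15 to 30 minutes. The barrier may also have partly closed by two hours, especially if your drug normally goes in earlier. If so, give gadolinium in the lab right after sonication, accepting some washout. If you already do that, try injecting at the scanner.

Without SPACE, try a 3D spoiled gradient echo without inversion, starting around TR 20 ms, minimum TE, a 25 to 30 degree flip angle and 1 mm voxels. Vessels stay bright, so acquire the same scan on a sham day with matched dose and delay. Register the two, normalize to untreated tissue and divide. Mask vessels and ventricles, then threshold at three standard deviations above the untreated caudate.

Your fallback is T1 mapping before and after contrast, which is better for faint, diffuse leakage. I'd leave the pressure alone.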